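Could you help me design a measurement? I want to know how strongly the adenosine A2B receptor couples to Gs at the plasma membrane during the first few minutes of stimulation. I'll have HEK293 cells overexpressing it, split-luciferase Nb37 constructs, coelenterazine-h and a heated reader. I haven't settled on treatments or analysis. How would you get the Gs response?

Start by asking what else could light up your only indicator. Markers are often shared with things that nobody examined when they were named, and then the total exceeds the quantity you want. People measuring nerve regrowth from retina face this: support cells crawl out of the tissue, some stain with the neuronal marker, and their area is scored as axons.

Your axons are Gs, and your support cells are Gq/11. A2B activates both at the plasma membrane, where the Gq/11 part comes early and fades quickly. Your first few minutes would therefore exaggerate Gs coupling.

Despite their reputation, Nb37 and KB1691 both register Gq/11-dependent activity, so build in its removal. Resuspend the cells with 5 µM coelenterazine-h and divide them between 1 µM YM-254890, which inhibits Gq/11, and 0.1% DMSO. After 30 minutes at 37°C, without washing, read a five-minute baseline and add agonist or vehicle. Divide by baseline and subtract vehicle within each pretreatment. The trace obtained with inhibitor is your Gs response.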